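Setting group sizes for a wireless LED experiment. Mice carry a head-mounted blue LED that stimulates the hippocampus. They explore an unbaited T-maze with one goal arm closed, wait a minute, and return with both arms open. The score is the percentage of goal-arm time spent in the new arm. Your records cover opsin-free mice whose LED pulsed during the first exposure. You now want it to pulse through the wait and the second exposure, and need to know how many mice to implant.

Budget for a control score of only 50–55%, and pilot the new timing before implanting the cohort. Flashes during the wait and scored exposure can bring even opsin-free mice down to chance, which is 50%. Your records cannot reveal this, because those flashes ended before scoring began. Distraction is the suspected cause, and removing the cable does not remove visible light. The evidence is limited, so check your own device.

1. Cover the LED and implant, and accustom the mice to flashing outside the maze. Neither measure is a proven fix.
2. Run separate opsin-free groups wearing the device, with no light, first-exposure light, or light through the wait and test.
3. Continue only if the last group scores clearly above 50%.
4. Use that group's mean and standard deviation (SD). For 80% power at two-sided 5%, allow 16 × SD²/D² mice per group, where D is the margin above 50 multiplied by the fraction you expect stimulation to remove.

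If that margin disappears, change the timing or task, since extra mice cannot reveal the loss of an absent preference.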